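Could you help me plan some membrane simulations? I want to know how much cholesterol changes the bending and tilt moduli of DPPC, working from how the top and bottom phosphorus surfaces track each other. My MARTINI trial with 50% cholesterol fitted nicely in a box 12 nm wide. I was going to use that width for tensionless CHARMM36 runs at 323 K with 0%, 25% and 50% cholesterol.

Size each system separately, starting with pure DPPC. Its leaflets undulate together only below qd ≈ 0.82 nm⁻¹ in CHARMM36. Your trial was doubly forgiving, because MARTINI puts qd near 1.1 and 50% cholesterol roughly doubles that. At 12 nm, your atomistic control would have one usable wavevector magnitude, whatever its duration.

1. Give the control at least 1,800 lipids, making the side L about 24 nm. Plan on a microsecond or longer to approach 5% in bending.
2. Pilot the mixtures at that width too. Evidence for atomistic mixtures is lacking here, so measure their qd before shrinking anything.
3. Compute C(q) = Re⟨h₊(q)h₋(q)*⟩ from the two surfaces' Fourier amplitudes. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd, estimating both moduli and qd for every composition.
4. Update each window and count the distinct nonzero values of (2π/L)√(i² + j²), for integers i and j, inside it. Enlarge any box with fewer than four.
5. Before comparing compositions, assess errors across equal-magnitude wavevectors and alternative fitting ranges.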